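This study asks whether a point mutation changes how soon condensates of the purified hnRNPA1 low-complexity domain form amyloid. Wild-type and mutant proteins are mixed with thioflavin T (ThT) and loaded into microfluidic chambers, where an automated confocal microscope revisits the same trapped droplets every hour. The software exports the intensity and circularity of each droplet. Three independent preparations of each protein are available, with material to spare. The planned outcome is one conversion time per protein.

A conversion time taken straight from the exported tracks could be far too early, or could label an amyloid-forming protein as stable. Fresh condensates already light up with ThT, probably because their viscosity hinders dye rotation. They can then keep the same apparent brightness and round outline while fibrils form in the sample. Droplet brightening will therefore not be required, either alone or within a combined score.

**Primary measurement.** We will run matching mixtures in a sealed plate with 15 µM ThT and record whole-well fluorescence every 15 minutes from mixing (excitation 440 nm, emission 485 nm). Temperature and agitation will be fixed, and the gain will keep preformed fibrils below saturation.

**Controls.** We will subtract a blank of buffer, dye and any nucleic acid used. If available, a variant that condenses without forming fibrils will define drift.

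**Endpoint.** For wells rising clearly above drift, we will calculate f(t) = (F(t) − F0)/(Fplateau − F0), with F0 taken from fresh condensates. The endpoint is the time at which f = 0.5, summarised across preparations. Every curve will be inspected. Two-phase curves will receive two half-times, runs without a plateau will be extended, and flat curves will be reported as no conversion detected.

**Confirmation.** Conversion requires a sustained bulk rise together with new, unbranched fibrils in negative-stain electron micrographs of aged versus fresh material. Detergent resistance is not required, since these fibrils may be labile. We will also check that preformed seeds shorten the half-time and that fibrils form without dye.

**Interpretation.** The half-time describes signal in the plate, and gives neither the fraction of protein converted nor the location of fibril growth. If fibrils bind ThT poorly, we will use an electron microscopy time course. Chamber images will document morphology, and will be used for timing only if validated against bulk kinetics.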